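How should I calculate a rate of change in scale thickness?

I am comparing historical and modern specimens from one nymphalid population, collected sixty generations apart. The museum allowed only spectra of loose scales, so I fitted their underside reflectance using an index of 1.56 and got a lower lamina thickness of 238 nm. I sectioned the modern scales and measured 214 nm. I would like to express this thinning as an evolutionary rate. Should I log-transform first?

Put both groups on the same footing before calculating any rate, because there may be no thinning at all.

A lamina's spectral peaks and troughs generally occur 40–80 nm to the red of where its cross-section would place them. A fit at n = 1.56 absorbs this as 20–25 nm of additional thickness. Taking that off your museum value leaves **213–218 nm**, which includes your modern value. Adjusting the micrographs cannot substitute for this, since a 5° tilt costs only about 1 nm and deducting metal coating separates the numbers further.

The offset has not been found consistently across labs, so measure yours. Record spectra from modern specimens of varied thickness with the optics you used for the museum scales, and pair them with edge-on sections of the same scale type. Average the fitted-minus-sectioned differences, check that offset on individuals you held back, and subtract it from the historical estimates.

Also compare old and modern spectra directly. Calculate a rate only from the corrected difference, carrying the calibration uncertainty into its confidence interval.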